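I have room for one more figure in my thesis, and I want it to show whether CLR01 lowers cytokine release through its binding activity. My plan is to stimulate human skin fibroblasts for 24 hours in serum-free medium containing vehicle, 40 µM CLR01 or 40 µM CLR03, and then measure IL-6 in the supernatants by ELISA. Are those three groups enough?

You also need a lower pair of doses. Although 40 µM CLR01 should leave these cells healthy, CLR03 may harm them beyond about 16.7 µM, altering IL-6 release for reasons unrelated to binding.

Support for that cutoff is sparse, so run MTT and cell counts across a dilution series of each compound in your stimulation medium. Choose a shared concentration that keeps viability at 90% of vehicle or better, perhaps 15 µM, and test specificity there. Plot 40 µM CLR01 against vehicle, noting that this comparison alone cannot demonstrate dependence on binding.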